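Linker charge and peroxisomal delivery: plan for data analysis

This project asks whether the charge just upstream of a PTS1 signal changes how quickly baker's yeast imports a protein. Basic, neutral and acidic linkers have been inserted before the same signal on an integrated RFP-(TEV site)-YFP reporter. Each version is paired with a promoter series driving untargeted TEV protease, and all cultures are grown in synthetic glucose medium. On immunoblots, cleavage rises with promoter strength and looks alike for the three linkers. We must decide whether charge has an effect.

Interpretation of existing data. The immunoblots leave the question open. They would measure import only if arrival ended proteolysis. Since peroxisomal cargo enters folded and can carry passengers, TEV protease is likely to cross while bound to its site and cleave afterwards. Even an order-of-magnitude difference in import before cleavage could then vanish from a blot. This mechanism lacks direct proof, but controls for lysis or failed import cannot dismiss it.

Endpoint. The conclusion will rest on how RFP is divided between compartments, because only reporter that is imported before being cut can bring RFP into the organelle.

Acquisition. Confocal images will cover an approximately hundredfold protease range and a zero-protease control, with reporter levels held equal. A strain qualifies if YFP forms puncta across the series and RFP does so in the control. Puncta alone will not count as evidence of rapid import. Linkers will be compared under a single protease promoter that gives quantifiable cytosolic and punctate RFP.

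Calculation. YFP will define the peroxisomal pixels. After background subtraction, B is their mean RFP intensity divided by the cytosolic mean. The proportion that entered uncut is f = Bv/(Bv + 1 − v), with the peroxisomal volume fraction v set to the published estimate of 0.0085. This is a rough figure, given the optical size of peroxisomes and the dependence of v on culture conditions.

Decision. A reproducibly larger f will identify the faster linker, and we expect basic residues to help. If the blot's intact fraction falls well below f, that will support cutting after entry.

Validation. Each linker and signal will be attached to VioE, whose substrate crosses the membrane poorly, in cells with cytosolic VioA and VioB. Across several expression levels, better sequestration should lower prodeoxyviolacein relative to matched pex5Δ controls. An enzyme with a small, freely entering substrate would not serve. Any linker adopted later will be rechecked on its intended cargo.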